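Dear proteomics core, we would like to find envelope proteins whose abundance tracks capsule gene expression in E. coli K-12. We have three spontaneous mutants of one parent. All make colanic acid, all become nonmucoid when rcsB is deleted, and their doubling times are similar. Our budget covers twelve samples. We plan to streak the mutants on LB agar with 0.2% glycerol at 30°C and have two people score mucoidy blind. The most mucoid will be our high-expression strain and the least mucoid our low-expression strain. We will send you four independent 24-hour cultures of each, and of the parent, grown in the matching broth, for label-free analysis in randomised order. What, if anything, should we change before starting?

Your three mutants share a parent, grow at similar rates and need RcsB to become mucoid. That makes growth rate or an unrelated slime an unlikely source of confusion. Blind scoring and randomised runs also deal sensibly with observer bias and instrument drift.

Now consider what the scorers will see as capsule transcription rises. At first, more transcription gives wetter colonies. Further up, sugar precursors and export capacity can become limiting, so strains with quite different expression may look alike. A mutation that disturbs the envelope could even activate Rcs strongly while hindering polymer export, reversing the order. All three mutants already make capsule, so they may sit where appearance tells you least. Two scorers could agree perfectly and still choose the wrong pair.

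Would the order carry over to broth? Rcs responds to envelope conditions, which differ between a colony and a shaken flask, so matching the ingredients does not guarantee it. The temperature worries me less, because 30°C generally favours colanic acid production, and the modest glycerol supplement is the same for everyone.

Then there is the harvest time. Very early cultures still carry protein from the inoculum. By 24 hours, they have spent a long time in stationary phase, and their transcripts may say little about when their proteins were made. Several generations into exponential growth, the two should correspond much better.

Finally, with only two mutants, a protein changed by one particular mutation can easily appear to track capsule expression. Keeping the third helps expose that, and costs only one replicate per strain.

I would therefore drop the selection by mucoidy and send three independent cultures of each of the four strains, harvested at the same late exponential density. Add one measurement, quantitative RT-PCR for a capsule transcript such as wza on part of every harvested culture, and relate protein abundance to that value. I am fairly confident this is the better use of twelve samples. The plate ranking might prove correct, but nothing you have measured yet establishes that, and with four genotypes your hits will be candidates in any case.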